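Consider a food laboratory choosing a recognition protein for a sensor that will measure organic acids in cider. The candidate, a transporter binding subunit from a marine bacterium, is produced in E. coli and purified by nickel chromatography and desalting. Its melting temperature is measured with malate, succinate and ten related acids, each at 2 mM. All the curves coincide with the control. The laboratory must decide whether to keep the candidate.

The decision should wait until the protein has been stripped and the twelve acids tested again. Binding proteins can hold host metabolites throughout purification, and E. coli is rich in organic acids. A preparation that ignores its true ligand may shift by around 10 °C after exhaustive dialysis. Although equilibrium theory predicts that millimolar ligand should stabilise even occupied protein, that prediction is an unsafe reason to omit the treatment.

Dialyse against four successive changes of vigorously stirred buffer. One bath may fail because released molecules rebind before escaping. Then repeat the panel with 20–40 µM protein. If it remains flat, unfold the protein in 6 M guanidine hydrochloride, refold through two dialyses, filter, and confirm a cooperative melt before screening again. Verify shifts of about 2 °C or more by titration calorimetry.

This recovery is documented for only a few proteins, and retained ligand is its inferred cause. A fall in the baseline melting temperature after dialysis supports that explanation, while mass spectrometry can test it directly.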